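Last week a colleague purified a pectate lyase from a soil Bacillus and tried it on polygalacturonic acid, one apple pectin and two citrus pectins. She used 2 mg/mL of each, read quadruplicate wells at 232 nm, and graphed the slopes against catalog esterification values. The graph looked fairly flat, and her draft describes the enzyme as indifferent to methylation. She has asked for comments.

Graphing single-concentration rates against catalog values can hide a real preference. Methylation often acts chiefly on Km, so near-saturating substrate may flatten the differences. Short chains in a disfavored pectin could also boost its rate enough to mask methylation's effect.

She should measure methylation herself and size each product by size-exclusion chromatography. Four substrates cannot support a regression, so she needs three of similarly high molecular weight, around 0, 55 and 80% methylated. She should assay these between 0.01 and 2 mg/mL, fit v = Vmax·S/(Km + S), and compare Km and Vmax/Km before claiming indifference.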